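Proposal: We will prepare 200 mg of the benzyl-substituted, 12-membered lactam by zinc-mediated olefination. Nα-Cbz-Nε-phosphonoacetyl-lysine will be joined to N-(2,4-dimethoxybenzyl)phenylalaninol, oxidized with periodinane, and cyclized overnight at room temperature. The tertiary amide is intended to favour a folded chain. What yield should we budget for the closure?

Review: This design places its conformational control almost on top of a reacting group. Bulk that encourages a turn can also deny the approaching partner a way in, and then the turn buys nothing.

Dimethoxybenzyl (Dmb) brought in on the amino alcohol ends up on the amide next to the aldehyde. Expect little or no macrocycle, probably because attack is hindered. Even omitting Dmb, which gives roughly 20%, would serve you better.

Please revise the route so that the lysine ε-nitrogen carries Dmb. Begin by reductively aminating Nα-Cbz-lysine with 2,4-dimethoxybenzaldehyde (1.3 equivalents), acetic acid and NaBH₃CN in methanol, overnight at 40 °C. Only then attach the phosphonoacetyl group, and couple unsubstituted phenylalaninol. With the aldehyde added over two hours to a final 5 mM, you can budget for about 80%.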